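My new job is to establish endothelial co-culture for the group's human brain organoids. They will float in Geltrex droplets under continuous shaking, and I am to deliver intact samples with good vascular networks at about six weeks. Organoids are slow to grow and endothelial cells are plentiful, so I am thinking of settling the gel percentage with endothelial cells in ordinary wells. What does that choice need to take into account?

I need networks on tissue and droplets that stay whole, and the wells test neither. They would show dense networks at 40% and almost no connections at 80%, and I would cross 80% off. But cerebral organoids embedded with endothelial cells at 80% do grow surface networks, possibly as the degrading gel deposits cells on them.

Softer gel does keep an advantage on organoids, with 60% generally giving more branches. The trouble is that those droplets break easily when collected and shaken. Going up to 95% gives broad, sparse vessels with gaps. So 80% is a practical middle ground, and I need not assume it is the very best value.

For each day-8 organoid, I will mix 50,000 endothelial cells in 5 µL of cold suspension into 20 µL of cold Geltrex, embed, and allow 30 minutes at 37°C to set. The feed will be seven parts organoid medium to one part endothelial medium, with VEGF at 50 ng/mL. From day 11 to day 40, the dishes will shake at roughly 85 rpm.

I should also find out what our own conditions allow. Our lot of gel, our shaker or my pipetting could be more or less forgiving. I will put about ten organoids in 80% and ten in 60%, keeping the cell dose equal, and log every broken droplet from collection onward.

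Then there is our stem cell line. Some lines form fewer networks, and some form them with no added cells. The ranking I am leaning on comes from the latter sort, so ours might differ. Another ten organoids will get 80% gel and identical medium without endothelial cells. CD31 staining on day 40 will then show what adding the cells achieves.

I am making 80% the default. To replace it, 60% must come through my handling intact and give better networks on the organoids.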